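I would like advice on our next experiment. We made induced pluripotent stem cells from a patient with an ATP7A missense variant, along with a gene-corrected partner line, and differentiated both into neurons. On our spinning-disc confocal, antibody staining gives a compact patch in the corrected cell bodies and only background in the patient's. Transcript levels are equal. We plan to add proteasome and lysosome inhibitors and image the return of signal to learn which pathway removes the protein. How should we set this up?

Start by finding out whether any protein is being removed. The patch in your corrected neurons is visible because ATP7A is concentrated there, presumably in the trans-Golgi network. Distributed through a cell, the same amount may not rise above background. Equal transcript makes failed localisation the first explanation to test, and in that case your inhibitors could leave the images blank without teaching you anything.

Run a Western blot on equal amounts of lysate from matched patient and corrected cultures, adding an ATP7A-deleted control. In parallel, stain with a Golgi marker after copper chelation and after copper loading.

If the patient band is normal and staining stays blank, set the inhibitors aside and study Golgi targeting and retrieval. Use fractionation or surface labelling to locate the protein. If the band is reduced, sequence RT-PCR products across the variant exon to exclude skipping. Reduced protein with normal RNA would then justify degradation experiments, read out by blot.

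My expectation comes from limited fibroblast evidence, so your blot is the test of whether it holds in neurons.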